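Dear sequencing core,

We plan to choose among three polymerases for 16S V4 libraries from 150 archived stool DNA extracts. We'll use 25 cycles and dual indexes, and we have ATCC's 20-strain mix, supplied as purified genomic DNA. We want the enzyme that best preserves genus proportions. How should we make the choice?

Dear colleague,

You would be scoring several methods against a single product, which can mislead if that product has an error of its own. The whole-cell version of this mix is a case in point, since it can yield over 30% *Bacillus* against a nominal 6% with otherwise sound methods. The reason is unknown, but the problem concerns what is recovered from a preparation of cells. Your standard is already DNA, and nothing in your comparison gets extracted.

The ordinary approach will therefore do, with no second mock. Amplify equal amounts of the standard with each enzyme in replicate, include no-template controls, and sequence everything together. Work out expected shares from genome proportions and 16S copy numbers, and compare by genus. Errors within about 1.5-fold are achievable, although standard V4 primers amplify *Cutibacterium* poorly. Take the polymerase that comes closest.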